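A microbiologist would naturally assume that if a metal protects fungal spores from an inhibitor, they will grow when given both. Yet protected chytrid spores can sit alive and arrested, covering as little of the well as dead ones. Their advantage appears only after several days in plain medium.

Genome editors make a similar assumption when they test guide RNAs singly with a Cas9 that cuts both DNA strands. Guides that fail can work well in pairs with a version that nicks one strand, possibly because nicking doesn't need the second cutting domain.

Each test asks for something beyond the property of interest, and misses cases that can't supply it. Consider this when booking our imager.

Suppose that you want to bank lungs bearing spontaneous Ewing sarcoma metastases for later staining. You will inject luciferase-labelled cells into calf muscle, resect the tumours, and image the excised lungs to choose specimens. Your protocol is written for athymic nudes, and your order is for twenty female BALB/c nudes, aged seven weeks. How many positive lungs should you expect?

Reaching the lung corresponds to a spore's survival or a guide's ability to nick. The additional demand is growth to a size that our camera can detect. A host that keeps deposits small will seem to have few, and you would throw away the specimens you wanted. Unlike the spores, these deposits have no known release step, so don't count on waiting longer.

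This strain change can shrink metastases without evidently making them rarer, probably by slowing growth. Provisionally expect almost no luminescent lungs, but ten to twelve with microscopic disease. Experience varies among laboratories, so use your first ten mice to check both figures. Resect at 0.8–1 cm³, image, and fix every lung, however normal it looks. Select specimens from evenly spaced H&E sections, confirm doubtful foci with a human tumour marker, and base further orders on the histological yield.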